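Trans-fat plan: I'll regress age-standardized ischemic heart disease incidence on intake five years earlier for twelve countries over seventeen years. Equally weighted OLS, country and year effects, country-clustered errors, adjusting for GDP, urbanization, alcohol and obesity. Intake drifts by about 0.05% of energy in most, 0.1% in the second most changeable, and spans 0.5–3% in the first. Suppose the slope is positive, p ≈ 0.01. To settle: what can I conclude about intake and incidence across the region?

Let's ask what this slope responds to. Country effects remove differences in average intake, and year effects remove shared trends, leaving each country's changes relative to the others. Those changes carry weight roughly in proportion to their squares. The first country spans 2.5 percentage points, giving 6.25. The second gives 0.01, and the other ten together give about 0.025. Assuming broadly similar trajectory shapes, the first country supplies roughly 99% of the within-country variation. Weighting observations equally does nothing to balance that, so we are essentially comparing one country's history with the average of the rest.

Now suppose trans fat had no effect. If that country's intake fell while smoking declined, statin use expanded or diagnosis changed faster than elsewhere, we would still get a positive slope. Our four covariates would not reliably remove any of these, and over seventeen years such national differences are quite likely. A five-year lag offers little protection when both series trend smoothly.

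Could the p-value reassure us? Clustered errors need several clusters that inform the slope, and we effectively have one. The fit bends towards that country, shrinking its residual contribution and making the standard error too small. We could therefore see p ≈ 0.01 far more often than 1% of the time with no true effect.

We cannot conclude that intake and incidence are associated across the region. We can say that, in one country, incidence moved with earlier intake relative to the other eleven. We should plot that trajectory and refit without it, expecting a very wide interval, which would reflect missing information and would not show trans fat to be harmless. We should then present a single-country study, perhaps with a synthetic control and placebo comparisons. A regional claim needs more countries with substantial intake changes.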